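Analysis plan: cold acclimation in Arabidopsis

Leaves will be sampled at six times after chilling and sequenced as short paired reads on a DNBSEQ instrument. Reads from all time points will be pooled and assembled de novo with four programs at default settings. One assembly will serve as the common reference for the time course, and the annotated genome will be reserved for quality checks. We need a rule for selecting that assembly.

Selection by a single score would mostly reflect which score we used. For model plants and animals, TransRate places lean assemblies high despite fragmentation, RSEM-EVAL places complete ones high despite heavy duplication, and their assembler rankings are close to opposite on average.

Why should they diverge? Probably RSEM-EVAL rewards completeness while charging much less for redundancy than TransRate, which may also penalize real isoforms that share reads. Our decision does not depend on that explanation, because we will measure recovery and redundancy ourselves.

As outcomes differ among labs, we will first check for disagreement by running both scores on the same pooled reads, with contigs under 200 bases removed throughout. We will then use rnaQUAST to count false joins and genes nearly covered by one contig. Redundancy will be compared through duplicated BUSCO genes and TransRate's fraction of uncovered bases, without fixed thresholds.

Both rankings will be reported. We will adopt a common leader if there is one, and otherwise begin by trying the least redundant candidate among those with the highest recovery.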